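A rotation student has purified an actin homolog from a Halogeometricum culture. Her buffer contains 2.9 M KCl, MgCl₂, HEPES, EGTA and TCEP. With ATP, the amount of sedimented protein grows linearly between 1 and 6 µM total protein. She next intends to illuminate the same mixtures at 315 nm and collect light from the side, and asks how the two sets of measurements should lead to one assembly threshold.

Her buffer has molar salt but no crowding agent, and her only evidence of polymer is a pellet. Under those conditions a haloarchaeal actin may scatter no more than its unassembled control.

Both assays follow from mass balance. Above the critical concentration Cc, polymer equals total protein C minus Cc. A centrifuge recovering a fraction f gives pellet = f·(C − Cc), whose x-intercept is Cc. The detector gives I = b + m·max(0, C − Cc), with background b and brightness per unit polymer m. A large f does not ensure a useful m, because a hard spin can collect polymers that scatter weakly.

She should thus try to increase m with 17.6% PEG 8000, testing 6 µM protein and 3 mM MgATP against PEG-free, ADP and protein-free controls, and ruling out salt crystals. Only one protein underpins this amount, so that test decides how much she needs, if any.

She then incubates 0.1 to 6 µM for three hours at 37 °C, verifies stable readings, removes the PEG background and fits the second equation. If PEG mainly changes brightness, the breakpoint will fall near the PEG-free intercept. Both remain apparent values.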